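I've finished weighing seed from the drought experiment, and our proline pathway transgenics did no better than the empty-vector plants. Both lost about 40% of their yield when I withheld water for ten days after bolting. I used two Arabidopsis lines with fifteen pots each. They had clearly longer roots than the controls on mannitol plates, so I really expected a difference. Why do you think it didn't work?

Most likely, extra proline helps seedling roots on mannitol but doesn't protect yield. Plates involve almost no transpiration, whereas drought after bolting costs seed through reduced photosynthesis and aborted flowers. Before accepting that, I'd check three things, in this order.

1. The controls may have caught up. Droughted Arabidopsis accumulates plenty of proline by itself. If your gene is P5CS, a feedback-insensitive version could widen the gap.

2. The transgene may have been off when it mattered. Overexpressed proline genes can become silenced with age, and 35S, if you used it, works poorly in pollen. A native or stress-inducible promoter such as RD29A would be worth trying.

3. The pots may have dried unequally, since larger plants use water faster. Randomize them and water daily by weight to about 30 to 40% of pot capacity.

The quickest test is a small repeat, weighing pots and measuring proline and transgene RNA in leaves and buds on days zero, five and ten. Include watered plants, and express proline per dry weight, because wilting inflates fresh-weight values.

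If proline stays higher at equal soil moisture, I'd report improved root growth under osmotic stress with no detectable yield benefit. Give the confidence interval for the genotype by treatment interaction, since fifteen pots could miss a modest gain.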